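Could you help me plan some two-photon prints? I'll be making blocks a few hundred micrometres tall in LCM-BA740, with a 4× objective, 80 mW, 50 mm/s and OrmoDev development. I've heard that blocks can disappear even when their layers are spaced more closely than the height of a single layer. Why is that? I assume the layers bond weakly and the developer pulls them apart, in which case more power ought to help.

At your settings, single-layer height overestimates usable spacing about fivefold, and blocks spaced too widely develop short, deformed or not at all. Too little overlap is the likely reason, but whether the layers bond weakly or never meet as predicted is unsettled. The remedy is the same either way, and raising the power won't rescue wide spacing.

Keep layers at most 30 µm apart. Measure developed blocks from the side, since tighter spacing can overshoot the height, and use the widest spacing in that range that gives intact blocks near your design height.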